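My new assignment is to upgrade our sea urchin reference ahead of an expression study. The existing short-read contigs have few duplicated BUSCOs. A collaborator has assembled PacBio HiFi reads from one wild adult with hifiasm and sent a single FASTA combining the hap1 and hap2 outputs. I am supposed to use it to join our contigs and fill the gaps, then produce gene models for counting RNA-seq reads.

The low duplication in our contigs does not protect me, because I should predict the outcome from the most redundant input. This guide represents most loci twice, and gap filling imports its sequence. Alleles could become separate gene models and divide the RNA-seq reads between them.

The main fix is to use hap1 or hap2 alone. At least the reads already come from one animal.

I still cannot assume that one set is nonredundant. I will run BUSCO on it, map the HiFi reads back to find regions at half depth, and compare its length, without pieces under 250 bp, against a k-mer estimate from those reads. If these reveal residual alleles, I will run Purge Haplotigs and repeat all three checks, preserving duplicates that have full depth.

The evidence for heavy carryover comes from linked-read guides, so I do not know its size in this pipeline. I will compare length and duplication before and after joining, then run BUSCO on the gene models with one isoform per locus.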